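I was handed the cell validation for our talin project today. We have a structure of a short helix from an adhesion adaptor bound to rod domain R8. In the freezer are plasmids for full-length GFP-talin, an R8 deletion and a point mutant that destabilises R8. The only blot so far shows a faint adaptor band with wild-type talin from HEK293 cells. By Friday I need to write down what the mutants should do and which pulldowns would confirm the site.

My first instinct is to predict less binding, but that assumes the rest of talin stays equally accessible. Talin has many similar helical bundles and folds back on itself. Below saturation, recovery roughly follows the sum over sites of accessible fraction divided by Kd. Removing R8 drops one term and may enlarge several others. That faint wild-type band could be a masked baseline, and both mutants could exceed it.

So I will first map R8 against the known autoinhibitory contacts. Its neighbourhood includes R9, which binds the head. If the mutations adjoin such contacts, talin is mostly closed and other bundles are plausible sites, I should favour increased recovery, though I cannot say how much. The destabilising point mutant is not automatically safer.

I will test necessity from the adaptor's side, changing its most buried hydrophobic motif residues to alanine. That should disable every site recognising the helix while leaving talin intact.

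To find candidates, I will model the motif against each domain in AlphaFold Multimer. R8 interrupts R7, so I must join the R7 segments using the structure. I will rank by low interchain predicted aligned error and agreement among the five top models, trusting this only if a known binder and non-binder separate.

Then I need pulldowns with short fragments, which escape autoinhibition: R8, the candidates and a predicted non-binder. A multidomain hit identifies only a region, and anything carrying the dimerisation helix might recruit endogenous talin.

I will compare full-length variants in at least three experiments, normalised to captured bait. If wild-type sits near GFP alone, fold changes will be unstable.

If the deletion retains or gains binding and other fragments bind, I will infer extra sites, keep our structure, and check that the motif mutant abolishes the gain. Opening remains a hypothesis until I test an independent activating mutation with and without the deletion.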